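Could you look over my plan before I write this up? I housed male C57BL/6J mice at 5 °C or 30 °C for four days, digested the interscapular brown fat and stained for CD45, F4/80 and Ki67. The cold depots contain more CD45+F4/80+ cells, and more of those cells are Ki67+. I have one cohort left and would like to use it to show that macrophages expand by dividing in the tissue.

Use that cohort to learn which cells are dividing. F4/80 also marks monocyte-derived dendritic cells, which expand in cold brown fat. Your extra Ki67 may come largely from dendritic cells while macrophages accumulate by recruitment. An isotype control will miss this because the staining is real.

Exclude eosinophils and monocytes, then define macrophages as CD64+MerTK+. Among the remainder, identify CD11c+MHCII+ dendritic cells, adding CD11b and CD209a for the monocyte-derived subset. Give a two-hour EdU pulse on day four.

At both temperatures, record each subset's count per depot, its share of the F4/80+ gate (w) and its cycling fraction (p). Your pooled reading is P = Σ(w × p), and each subset supplies w × p / P of it. Back-gate the cycling cells onto the identity markers, and claim macrophage proliferation only if labelling still rises with dendritic cells excluded.

The case for dendritic cells rests on limited transcript evidence, so this check matters. For now, label both your counts and your Ki67 results "F4/80+ myeloid cells".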